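A probe can report only on places that it reaches. For example, a chemical aimed at the inner face of a cell's transporter may inhibit it only weakly, because little crosses the membrane. Opening the membrane with detergent reveals the full effect. Any assay with an obstacle between reagent and target can understate a result in this way.

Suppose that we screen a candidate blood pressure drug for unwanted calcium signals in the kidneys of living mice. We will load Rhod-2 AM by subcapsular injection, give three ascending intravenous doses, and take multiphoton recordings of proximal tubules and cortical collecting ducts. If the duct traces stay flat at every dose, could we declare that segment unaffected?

The all-clear would rest on an indicator having crossed tissue to every cell of interest. Cells that receive none give the same trace as cells that do nothing. Our dye is in the position of the excluded chemical, and the ducts in that of the inward-facing site, so we could overlook a real side effect.

Subcapsular injection loads proximal tubules but leaves collecting ducts almost unlabelled, even with sulfinpyrazone. Unlike the transporter's membrane barrier, poor access here is only the probable cause. The tissue must also stay functional, so we change the route instead of adding detergent.

1. Infuse about 10 µM dye by micropuncture into distal tubules or adjacent interstitium, and wait 30 minutes.
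2. Confirm continuing flow and duct cytoplasm brighter than in uninjected regions.
3. Record matched baseline and dosing windows, with vehicle controls, since spontaneous peaks of roughly threefold could falsely implicate the drug.
4. Obtain a response to local ATP before calling any cell unaffected.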